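Anyone seeing December leaf tests fail to predict cereal survival might dismiss the method. Yet fluorescence from frozen and thawed leaves predicts better in late winter, possibly because weeks of natural frost prepare their membranes.

Weak fear learning in C57BL/6J mice can be misread too. Animals that watch others receive tones and shocks learn readily afterwards, but less so if housed alone from the previous day, for reasons unknown. Both measurements depend on what the organisms experienced before testing began.

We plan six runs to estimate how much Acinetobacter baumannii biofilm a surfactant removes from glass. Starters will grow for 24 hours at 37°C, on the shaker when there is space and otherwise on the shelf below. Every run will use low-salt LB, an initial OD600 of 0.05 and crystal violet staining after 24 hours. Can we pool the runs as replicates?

Replicates should be interchangeable, but these have different pasts that a common assay will not cancel. Shaker space takes the role of season or housing. Runs from the shelf will start with heavier films, so pooling will inflate the scatter and could conceal real removal. Converting to percentages is no guarantee, since thin and thick films need not lose the same fraction.

Those examples tell us where to look, while the direction is particular to this bacterium. Static starters give much more biofilm on glass at 24 hours than shaken ones, despite dilution to the same OD. Schedule all six starters for the shelf, each from its own fresh colony, with constant vessel, volume and age. Mix only at harvest, dilute promptly, and split each between treated and untreated coverslips. Analyse the six paired differences, and report that the starters were grown without agitation.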